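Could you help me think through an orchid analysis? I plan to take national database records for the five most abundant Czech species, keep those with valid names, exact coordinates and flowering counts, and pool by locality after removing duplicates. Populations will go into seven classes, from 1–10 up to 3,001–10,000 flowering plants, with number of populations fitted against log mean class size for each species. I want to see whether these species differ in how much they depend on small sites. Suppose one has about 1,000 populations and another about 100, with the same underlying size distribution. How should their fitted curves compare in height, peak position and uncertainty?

The expected count in each class is the total number of populations multiplied by the probability of falling in that class. With identical size distributions, only the multiplier differs. A class holding 30% of populations would contain about 300 for one species and 30 for the other. Multiplying every count by ten stretches a curve vertically without moving it along the size axis.

Precision depends on the counts. Treating localities as independent, the sampling error on those two figures is roughly 14 and 4.6, or about 5% and 15% of their values. The smaller sample will therefore look more ragged, especially in sparse classes, which may be empty by chance. Its fitted peak will also wander more, particularly if the curve is broad.

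For your question about small sites, this means that raw height reflects how many populations were recorded. Plot proportions, and compare species with a multinomial model or a count model with log total populations as an offset. Bootstrapping localities will give intervals for the peaks.

You should expect the curve for 1,000 populations to be about ten times as high, with the same shape and peak position apart from sampling noise. The curve for 100 will have roughly three times the relative uncertainty, although its absolute errors in counts will be smaller. Once scaled to proportions, the two should agree within error, indicating equal dependence on small populations.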